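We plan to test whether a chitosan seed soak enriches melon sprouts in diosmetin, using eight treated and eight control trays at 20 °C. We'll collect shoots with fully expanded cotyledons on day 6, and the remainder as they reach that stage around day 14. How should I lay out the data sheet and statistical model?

Your rows need to reflect that each tray holds two groups. When one group responds and another doesn't, their average understates the response. In one mouse pain test, limited evidence suggests that males learn avoidance while females, for unknown reasons, don't, so combining sexes shrinks a painkiller's apparent effect.

Your two collections might likewise make a good soak look feeble. Melon sprouts that look alike but are ready a week apart can differ chemically more than salt treatments do, and salt can raise diosmetin mainly in the early ones. Chitosan may be similarly selective.

Give each tray two rows, thirty-two altogether, each from a separate extraction of about 0.1 g of dry tissue. Record counts and dry masses. Fit soak, cohort and their interaction, with a random tray effect, and estimate the enrichment within each cohort.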